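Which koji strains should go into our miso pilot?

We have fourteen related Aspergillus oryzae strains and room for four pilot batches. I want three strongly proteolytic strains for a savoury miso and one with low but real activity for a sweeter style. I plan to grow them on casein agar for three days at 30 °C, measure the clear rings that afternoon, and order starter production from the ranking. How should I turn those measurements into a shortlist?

Change when you read the plates before you rank anything. A. oryzae spreads over its clearing at 30 °C, so that afternoon's measurements could cost you a good savoury strain or put it in the sweet batch. Allow another week for a cold hold.

1. Make Czapek-Dox agar with 1% skim milk instead of sodium nitrate. This matters for your mild candidate, as a weak producer can clear this medium yet leave no halo on casein or on milk with 0.6% sodium nitrate.
2. Spot 1,000 conidia per strain on replicate plates. Include a known producer and uninoculated controls.
3. Incubate for 3 days at 30 °C and trace each colony's edge.
4. Give every plate 7 days at 4 °C.
5. Measure colony and clearing diameters directly. If you also run 1% casein plates, flood them with 0.4 M trichloroacetic acid just before reading, which ends their use. Weak producers can grow more slowly on casein, so keep both diameters.
6. Sort the strains into broad groups. The schedule can separate severalfold differences, but its ability to resolve close ones is unsettled.
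7. Assay culture supernatants from the finalists and from any negative you would otherwise consider for the sweet batch.

Is the hold sure to work? No. A weak producer can still look blank afterwards, and seven cold days aren't established as better than an earlier reading or another duration. To see whether it helps your strains, measure the milk plates on days 2 and 3 as well. If colonies keep expanding in the fridge, or your known producer clears nothing, base the selection on supernatants instead.

Otherwise, take three strains from the strong group and one from the weak group, and order starters once the supernatant assays confirm the difference.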